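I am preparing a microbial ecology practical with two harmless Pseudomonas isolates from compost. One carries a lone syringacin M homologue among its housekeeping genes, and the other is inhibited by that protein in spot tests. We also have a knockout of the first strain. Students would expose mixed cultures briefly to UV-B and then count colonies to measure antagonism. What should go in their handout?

Have students dry their established co-cultures and then regrow them. UV may switch the gene on without getting any protein out, whereas drying liberates syringacin M itself. Rehearse beforehand, since your homologue could differ.

They should pair the susceptible isolate with each of the other strains on paper discs, incubate on agar for 16 hours, and give the discs four hours off agar at 33% humidity. The unrinsed discs then go onto fresh agar until hour 48. Antagonism is log10(susceptible CFU with knockout / susceptible CFU with producer), calculated also for undried controls.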